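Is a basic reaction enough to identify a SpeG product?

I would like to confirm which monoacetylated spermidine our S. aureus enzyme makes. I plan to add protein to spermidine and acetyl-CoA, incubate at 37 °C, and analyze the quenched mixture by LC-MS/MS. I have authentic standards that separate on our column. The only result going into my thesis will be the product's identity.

Most people would mix the substrates, add enzyme and inject the quenched sample, and here that is the right choice.

The setup becomes a concern when you want kinetic constants from this protein. Its apparent efficiency is more than a thousand times higher, and its cooperativity lower, when prior exposure to polyamine is combined with detergent, a cooler assay, less enzyme and extra acetyl-CoA. It is not known which of those is responsible, so for kinetics you would use them all and begin the reaction with acetyl-CoA.

You are reporting only identity. A molecule's retention time and fragments do not depend on how quickly it formed, so you simply need enough product to detect clearly.

Run an enzyme-free reaction alongside your sample, and analyze the standards with the same method. Match retention time, precursor mass and fragmentation, then spike a portion of the sample with the matching standard to confirm that they elute together. Describe the incubation in your methods and keep the reaction as you planned it.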